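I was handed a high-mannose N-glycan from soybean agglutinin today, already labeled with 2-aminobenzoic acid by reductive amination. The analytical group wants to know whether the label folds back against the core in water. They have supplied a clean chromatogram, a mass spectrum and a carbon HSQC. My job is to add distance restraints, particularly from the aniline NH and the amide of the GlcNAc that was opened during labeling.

I need both protons to exchange slowly in the same tube. My instinct says pH 8 at most, but that comes from generic constants, and being tenfold wrong on each can displace the optimum by a full unit. The aniline probably needs more base to suppress protonation, and the amide may well survive past 9.

I will therefore aim first at 9.4. Support for that number is limited to one hyaluronan compound, so this glycan gets its own screen. Using 95% H2O and 5% D2O at my NOESY temperature, I will cover pH 6 to 10, in steps of about 0.2 once past 8.5. The NOESY goes wherever the worse of my two signals peaks, with cooling if necessary.

Could base itself change the folding? I will check by assigning protons and carbons at both the selected pH and 6. Only if the shifts hardly move will I extend my answer to neutral water. The opened residue also needs three-bond couplings and an ensemble fit, since a contact with the core might come from just one of several conformers.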